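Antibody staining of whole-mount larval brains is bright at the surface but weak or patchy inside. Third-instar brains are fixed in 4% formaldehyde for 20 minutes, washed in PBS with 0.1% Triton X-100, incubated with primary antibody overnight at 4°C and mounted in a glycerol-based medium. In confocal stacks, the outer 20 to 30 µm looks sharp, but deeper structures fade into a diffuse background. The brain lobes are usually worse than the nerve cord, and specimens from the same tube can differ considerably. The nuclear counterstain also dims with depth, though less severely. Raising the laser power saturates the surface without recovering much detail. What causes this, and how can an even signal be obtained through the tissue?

The likeliest cause is poor antibody penetration, since 0.1% Triton and one night are marginal for the thick lobes. The dimming counterstain suggests additional loss from scattering and refractive index mismatch, which laser power cannot fix.

Keep your fixation, but use 0.3 to 0.5% Triton throughout. Block for an hour in 5% normal serum, then give the primary two to three days and the secondary two days at 4°C, with four 30-minute washes after each. Remove attached discs and nutate five to ten brains in 300 µl, as clumping probably explains the variation within tubes. If a bright rim persists, abundant antigen may be depleting the primary, so try doubling its concentration.

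Equilibrate through 30, 50 and 80% glycerol, then overnight in mountant. Mount with spacers, with the side of interest against a No. 1.5 coverslip. Use a glycerol or silicone objective if available, and ramp laser power with depth.

To separate the causes quickly, cut an already stained lobe in half and image the cut face. A dark centre indicates poor penetration, while even staining points to optics. For stubborn optical loss, postfix, dehydrate through ethanol, clear in xylene and mount in DPX for oil immersion. This quenches fluorescent proteins, so immunostain any GFP.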